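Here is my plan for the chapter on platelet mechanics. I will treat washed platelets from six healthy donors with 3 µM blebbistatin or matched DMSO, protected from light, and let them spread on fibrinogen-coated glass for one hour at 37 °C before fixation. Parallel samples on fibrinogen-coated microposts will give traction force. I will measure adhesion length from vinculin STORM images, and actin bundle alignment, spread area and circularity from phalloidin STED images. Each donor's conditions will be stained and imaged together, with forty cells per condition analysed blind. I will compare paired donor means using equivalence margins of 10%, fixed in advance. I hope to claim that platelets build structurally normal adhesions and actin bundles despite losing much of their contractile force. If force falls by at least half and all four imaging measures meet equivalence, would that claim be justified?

Because you have fixed equivalence margins in advance, a pass would be positive evidence of similarity. Six donors may give wide intervals, but that makes passing harder, and paired donor means are the right unit. Blinding and shared staining deal with the obvious biases, while light protection and the force measurement answer the worry that the blebbistatin was inactive. Posts and glass differ mechanically, so the percentage fall may not transfer exactly, although the drug should inhibit myosin on both.

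I am less comfortable with the step from those four measures to structurally normal adhesions and bundles. Area and circularity describe the outline of the platelet, which actin polymerisation can produce with little help from myosin. That leaves one measure for each structure you name. Alignment tells you which way bundles point, without telling you how many there are or how much actin they contain. Length tells you how far an adhesion extends, without telling you its width or how densely vinculin is packed.

Could a platelet pass all four tests and still be abnormal? Myosin crosslinks and compacts actin filaments, and tension promotes vinculin recruitment by exposing binding sites in talin. Partial inhibition could therefore leave thinner, looser bundles running in the usual directions, ending in adhesions of the usual length that contain much less vinculin. Those are among the changes most directly expected from your treatment, and every one of your endpoints could miss them. The resolution of STORM and STED helps only if you measure the features it reveals. I cannot say that these changes will occur, but your proposed result would not exclude them.

I would run the experiment and write the narrower claim, that spreading, shape, bundle alignment and adhesion length on glass are preserved within 10% at a dose that at least halves traction on microposts. That would be well supported. Reserve any broader statement about structure until you have also tested bundle thickness and relative vinculin density, using the same images and margins set before unblinding.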